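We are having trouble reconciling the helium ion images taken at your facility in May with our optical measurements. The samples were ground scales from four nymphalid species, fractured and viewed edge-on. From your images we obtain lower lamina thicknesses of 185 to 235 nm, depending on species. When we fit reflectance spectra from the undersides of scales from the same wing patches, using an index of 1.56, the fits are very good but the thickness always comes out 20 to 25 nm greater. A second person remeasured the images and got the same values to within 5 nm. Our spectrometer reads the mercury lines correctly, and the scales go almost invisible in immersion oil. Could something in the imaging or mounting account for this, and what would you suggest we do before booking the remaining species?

It could, but a steady gap of this size does not by itself mean the imaging was faulty. Scale laminae can reflect as though they were thicker than they measure in section, by about the amount you see, even when properly aligned. The cause is unknown and the offset may not hold for every species or instrument, so we would confirm it on your material and then calibrate for it.

Your optical checks are sound, but a second reader would reproduce any bias already in the images. Fractured scales often lean or curl, although a face must be about 25 degrees from square to explain your gap, and tilt usually varies between fragments. Look at whether the most squarely presented edges in the May images give values closer to your fits. Other possibilities are shrinkage in vacuum or under the beam, magnification error and the placement of boundaries within the bright edge fringe. Any conductive coating would add apparent thickness, so it would not explain the gap.

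We suggest one short session before the main booking, with about six scales from your thinnest and thickest species. Record their spectra first, photograph the measured spots, and fracture as close to those as you can, since thickness varies along a scale. Mount them with very little overhang to limit curling. We would image a standard at the same settings, then tilt each edge until the visible surface switches from upper to lower, and measure there. If that closes the gap, the remedy is to align each edge. We would also repeat scans on a fresh edge, where progressive thinning would call for a lower dose and focusing on a neighbouring area.

Beforehand, you can test for drying by measuring one scale in room air and again under dry nitrogen. Your gap would correspond to a blue shift of about 40 to 50 nm in the main peak.

If a steady gap remains, fit a thickness offset, test it on your other two species and go ahead with the booking, reporting optical and section values separately. Should it prove erratic, atomic force microscopy on a flat piece of bare lamina would give an independent thickness in air. You can keep collecting spectra from the remaining species throughout.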